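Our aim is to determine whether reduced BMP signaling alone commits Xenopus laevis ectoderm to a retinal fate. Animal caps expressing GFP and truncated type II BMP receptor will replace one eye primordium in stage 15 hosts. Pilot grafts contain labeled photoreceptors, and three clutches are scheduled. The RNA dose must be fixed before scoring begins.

We will cap the dose where phospho-Smad2 starts falling below control variation. Maximizing BMP blockade would mislead, because even partly effective doses can inhibit Activin/Nodal, further encouraging retina. Across 0–500 pg per cell, we will measure phospho-Smad1/5/8 and phospho-Smad2, normalize to loading and uninjected siblings, and take the greatest BMP reduction under that ceiling. Possibly nothing will qualify, in which case we will report dual inhibition. Published findings vary, so each clutch will be checked. Extensions beyond frog caps will test Activin/Nodal inhibition against its omission, as continuous dual blockade can reduce eye-field transcripts in adherent human embryonic stem cells.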